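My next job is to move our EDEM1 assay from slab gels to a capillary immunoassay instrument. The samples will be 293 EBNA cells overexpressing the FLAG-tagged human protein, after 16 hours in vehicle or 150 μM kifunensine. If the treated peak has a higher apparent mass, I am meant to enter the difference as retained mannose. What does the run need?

I should run both denatured lysates with and without PNGase F, together and at similar EDEM1 levels. This treatment can leave EDEM1 shifted even after N-glycan removal, and a capillary still measures only mobility. An uncleaved signal sequence might be responsible, but that is unproven.

The digested peaks are the comparison that counts. If they differ, I will repeat with a longer digestion. If they coincide, I will assign the shift to N-glycans. If they remain separate after complete digestion, I will record that N-glycan mannose alone cannot explain it.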